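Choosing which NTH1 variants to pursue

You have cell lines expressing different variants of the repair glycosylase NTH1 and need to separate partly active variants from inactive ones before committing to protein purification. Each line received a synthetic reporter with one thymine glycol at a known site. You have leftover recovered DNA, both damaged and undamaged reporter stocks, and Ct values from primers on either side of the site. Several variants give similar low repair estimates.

**Likely cause:** Those estimates may be near the assay's floor. Thymine glycol allows some read-through, so flanking primers can assign several percent repair to an inactive variant. Lower that floor before classifying anything.

**Main fix**

1. Redesign the primer that binds the damaged strand so that it finishes one nucleotide beyond the lesion. For damage at template position n, put the penultimate base, A, opposite n and the terminal base opposite n−1. Covering the lesion this way makes unrepaired DNA harder to amplify. Expect a lag of about five to six cycles.
2. Check the master mix. It must contain non-proofreading Taq with no proofreading enzyme blended in, since proofreading can reduce the lag to roughly one cycle.
3. Verify the placement, which is not established for every sequence. Counting the lesion as 0, try ends at −1, 0, +1 and +2 on the two pure stocks. Select the biggest lag compatible with efficient undamaged amplification.

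**If background persists**

4. Exclude signal from the complementary strand, for example by using a reporter whose complement is 3′-blocked and lacks the other primer's site.
5. Lower annealing from 64 to 60 °C over ten cycles, then continue for thirty at 60 °C.
6. Optimize input, beginning within 1 attomole to 1 femtomole. Too little invites false positives, while too much amplifies during touchdown.
7. If needed, use a single locked nucleic acid at the primer's 3′ end. It slows amplification, and a second can almost eliminate it.

**Before ranking variants**

8. Measure a lesion-free reference on the same reporter, and process undamaged reporter in parallel. Take test minus reference Ct for each, then sample minus control to obtain ΔΔCt.
9. With near-perfect doubling, calculate f = 2^(−ΔΔCt). Rank by (f − b)/(1 − b), using untreated damaged reporter for b.
10. Confirm that known mixtures distinguish weak repair from none and that NTH1 knockdown reduces the signal.
11. Compare lines side by side and repeat across passages, which can shift results by several cycles. The ranking applies to recovered reporter and does not establish activity in chromatin.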